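A label can change what a molecule does while leaving it looking normal. In worms, fluorescently tagged LIN-28 protein is present in the usual amount but is slightly weakened. Mutations that raise its level can therefore seem harmless, although they delay development in untagged animals.

In peptide fibres, the apparent mixing of two components can depend on which bears which dye, probably because the dyes perturb them differently. Imaging more fibres cannot help. Both errors are built into every labelled specimen.

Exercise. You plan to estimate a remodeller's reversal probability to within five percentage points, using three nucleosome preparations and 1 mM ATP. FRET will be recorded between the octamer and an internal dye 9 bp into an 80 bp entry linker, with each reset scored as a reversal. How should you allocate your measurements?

Solution. Every replicate shares a label that must enter a confined space, so any interference will repeat faithfully. As with the worms and fibres, the labelled nucleosome may misrepresent the native one. Its dye can impede sliding, possibly sterically, so failed attempts would inflate your estimate.

Laboratories report mixed results, so spend the first session checking. Compare gel sliding of entry-labelled, exit-labelled and unlabelled nucleosomes under matched conditions. If the entry label reduces the fraction shifted, do not estimate reversal from it. Otherwise, divide each preparation among no-enzyme, enzyme-only, non-hydrolysable-analogue and ATP recordings. Binding alone can give half the rise and as many resets, so base your sample size on the excess over those controls.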